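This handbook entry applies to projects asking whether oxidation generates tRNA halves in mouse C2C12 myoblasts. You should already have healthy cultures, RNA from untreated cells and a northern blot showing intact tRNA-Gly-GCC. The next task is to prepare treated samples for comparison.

1. Start from the human U2OS condition, 100 µM menadione for 2 hours. It boosts halves by both liberating RNases from RNH1 and oxidatively inhibiting RTCB ligase. Arsenite only liberates RNases, and peroxide only inhibits RTCB.
2. Run vehicle and menadione with and without 5 mM N-acetylcysteine. This antioxidant should erase induction. Arsenite cleavage survives it, making arsenite poor evidence for oxidation.
3. Confirm with a non-thiol antioxidant, because thiols react with menadione.
4. Vary dose and duration, and verify rescue in myoblasts, since results vary among laboratories.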